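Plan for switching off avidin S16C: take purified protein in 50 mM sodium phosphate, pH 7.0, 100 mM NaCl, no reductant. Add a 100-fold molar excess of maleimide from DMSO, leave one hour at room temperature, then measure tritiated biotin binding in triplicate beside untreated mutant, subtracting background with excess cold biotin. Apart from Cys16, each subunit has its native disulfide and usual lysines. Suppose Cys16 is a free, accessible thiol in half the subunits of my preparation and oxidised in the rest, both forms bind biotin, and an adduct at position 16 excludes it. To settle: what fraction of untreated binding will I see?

Maleimide adds to free thiols. With a 100-fold excess for an hour at pH 7.0, at ordinary micromolar protein concentrations, accessible Cys16 should react essentially completely. Hydrolysis of the reagent is too slow to use up that excess. Oxidised Cys16 will not react, and there is no reductant to regenerate the thiol.

Could the excess also knock out binding through other groups, or could the treatment damage the protein? The native cysteines are tied up in their disulfide. Lysines are almost entirely protonated at this pH, where maleimide reacts roughly a thousand times faster with thiols than with amines. An occasional surface lysine may be modified, but shifting the result would require extensive reaction at residues needed for binding, which is unlikely under these conditions. Avidin is also very stable and readily tolerates an hour at room temperature with the few per cent DMSO typical of such an addition. Nonspecific loss should be negligible.

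Each subunit carries one site. In the untreated sample, both the thiol and oxidised forms bind, giving 100%. After treatment, the thiol half is blocked and the oxidised half still binds. With enough tritiated biotin to saturate the sites, background-subtracted counts are proportional to the number left open.

Expect about 50% of untreated binding, with the remaining activity coming from subunits whose Cys16 was oxidised before maleimide was added.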